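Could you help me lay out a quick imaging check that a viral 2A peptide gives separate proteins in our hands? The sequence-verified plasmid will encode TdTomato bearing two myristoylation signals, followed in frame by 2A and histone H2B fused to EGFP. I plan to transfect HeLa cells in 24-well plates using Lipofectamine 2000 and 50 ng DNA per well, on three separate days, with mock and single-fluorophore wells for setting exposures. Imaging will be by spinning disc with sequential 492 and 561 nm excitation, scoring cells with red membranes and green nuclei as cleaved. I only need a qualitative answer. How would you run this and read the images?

Ribosomal skipping at 2A releases myristoylated TdTomato to membranes and leaves H2B–EGFP free to enter chromatin. Could the targeting signals give that pattern without skipping? An unseparated protein carries both fluorophores a few nanometres apart, so whichever signal won, red and green would travel together. Even if the fusion were split between membranes and nucleus, both places would show both colours. Distinct red and green compartments therefore require separate proteins.

I would plate the cells in glass-bottomed wells, transfect at about 70% confluence with your 50 ng, and image live after roughly 24–48 hours. Use the mock wells to establish background and the single-fluorophore wells to set unsaturated exposures and confirm negligible bleed-through. Keep those settings fixed, and take short sequential z-stacks through the nuclei in several fields, covering a few dozen expressing cells on each day.

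Inspect each channel before merging. Some red on internal membranes is normal for a lipid-anchored protein, and mitotic cells will show green chromosomes. Substantial failure to skip would appear as green following the red membranes, or red matching the green chromatin. A small uncleaved fraction could go unseen, which is acceptable for a qualitative check.

If expressing cells consistently show red membranes and green nuclei with little overlap on all three days, you can conclude that 2A gives separate proteins in your hands.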